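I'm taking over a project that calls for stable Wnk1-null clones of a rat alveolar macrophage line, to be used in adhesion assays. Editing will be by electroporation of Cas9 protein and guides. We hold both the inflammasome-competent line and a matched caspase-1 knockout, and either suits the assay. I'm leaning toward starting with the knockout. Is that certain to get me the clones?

No, it isn't certain. What I know comes from immortalized mouse bone marrow macrophages edited with lentiviral Cas9. There, an intact NLRP3 inflammasome prevents recovery of Wnk1 nulls, and removing caspase-1 solves the problem. With rat cells and electroporation, the competent parent risks the same empty screen. The deficient one might give one null in five, but I can't bank on that. Still, it's available and costs my assay nothing. I'll use the caspase-1 knockout, screen about three dozen clones, and accept only those confirmed by sequence and immunoblot.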